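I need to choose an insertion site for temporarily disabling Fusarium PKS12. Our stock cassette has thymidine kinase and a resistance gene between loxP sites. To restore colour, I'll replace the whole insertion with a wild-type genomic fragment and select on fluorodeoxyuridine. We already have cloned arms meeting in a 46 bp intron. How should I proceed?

Putting foreign DNA into so small an element makes me ask what remains afterwards. Cre would leave one loxP, which in a short intron can weaken the gene even with its splice signals preserved, possibly by affecting splicing. Just upstream of the start codon it can be nearly harmless. With labs reporting mixed results, I'd check that in any Cre design.

But that effect needs a scar, and my replacement removes both loxP sites along with the marker. The intron returns to its native sequence.

I'll use the existing arms, purify a white transformant, introduce the wild-type fragment, and confirm the replacement by routine PCR.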